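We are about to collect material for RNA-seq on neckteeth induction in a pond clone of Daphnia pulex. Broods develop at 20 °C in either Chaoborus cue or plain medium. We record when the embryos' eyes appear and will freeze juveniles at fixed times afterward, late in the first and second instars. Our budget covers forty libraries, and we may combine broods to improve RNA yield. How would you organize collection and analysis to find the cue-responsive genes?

Build the experiment around measuring how close each brood is to molting. Even carefully timed broods in one instar can divide into transitional and premolt groups that differ more than cue and control do. Should cue broods fall mostly in the slower group, genes that rise before molting will look repressed and those that fall will look induced. Extra replicates cannot cure that bias.

1. Give each brood its own tube and library, with similar sibling numbers. Combining broods conceals their phases for good. Freeze spares, since matching costs samples.
2. Sequence every good extract you can afford, and read kkv (chitin synthase 1) and nvd1 (neverland1) from the counts. Both are low in postmolt, intermediate in transition, and high in premolt. If you have more than forty extracts, choosing marker-matched broods by RT-qPCR is sensible, though untested.
3. Color a principal component plot of about 500 highly variable genes by each marker, and assign sub-stages from your own clusters.
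4. Tabulate sub-stage against treatment. Compare only within sub-stages containing replicates of both treatments, and report exclusions and imbalance. Exclude nothing if the markers show no split.
5. Score phase as the first principal component of the two markers' variance-stabilized counts. Because you have two stages, regress the score on stage and use the residuals.
6. For each stage's matched broods, run a likelihood-ratio test of the count model `~ phase + treatment` against `~ phase`.
7. Confirm that cue and control scores overlap, since otherwise the effects cannot be separated. Compare fold changes before and after adjustment. Inspect cuticle and protease genes closely, but retain them, as many respond to both molting and cue.

Consider adding a collection soon after a molt, when a split seems less likely. The evidence for sub-stages rests on one clone, so let your plot decide. Whether cue causes a delay is unproven. Adjustment would remove effects acting through one, so also test phase as an outcome if timing interests you.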